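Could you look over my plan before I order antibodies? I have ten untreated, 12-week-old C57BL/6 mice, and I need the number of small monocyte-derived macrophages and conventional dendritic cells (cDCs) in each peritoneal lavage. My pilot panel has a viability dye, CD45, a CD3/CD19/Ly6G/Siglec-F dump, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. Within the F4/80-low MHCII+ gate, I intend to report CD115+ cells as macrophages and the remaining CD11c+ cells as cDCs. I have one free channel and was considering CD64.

Spend that channel on intracellular RELMα. Your CD115+ CD11c+ cells include both macrophages and apparent cDCs, so your plan would overcount the first and undercount the second by the same number. CD64 will not separate them, and CD206 does so only partly.

Stain the surface markers cold to preserve CD115, then fix, permeabilize and stain for RELMα. Take its threshold from a fluorescence-minus-one tube processed identically. Among live CD45+ dump-negative singlets, remove F4/80-high macrophages and Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for F4/80-low MHCII+ cells.

For each mouse, record the double-positive count, D, and its RELMα+ fraction, p. Your macrophage total is all CD115+ CD11c− cells plus pD. Your cDC total is all CD115− CD11c+ cells plus (1 − p)D.

Expect clear RELMα staining among CD115+ CD11c− cells and almost none in CD115− cDCs. Move any Ly6C+ cells out of the RELMα− double positives, since they are probably maturing monocytes. The supporting evidence is limited and applies to resting mice, so test Flt3L or CCR2 dependence if lineage is central to your claim.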